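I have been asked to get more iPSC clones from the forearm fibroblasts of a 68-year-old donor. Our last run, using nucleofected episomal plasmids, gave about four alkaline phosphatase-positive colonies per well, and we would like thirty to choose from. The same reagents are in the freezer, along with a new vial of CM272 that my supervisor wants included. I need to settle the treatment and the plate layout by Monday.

Is there any reason this drug could cost me the run? It switches on type I interferon response genes in fibroblasts, which is the probable, though unproven, reason it can eliminate colonies when added after Sendai transduction. Sendai has to keep copying its RNA to supply the factors. My factors come from episomal DNA, so there is no replicating RNA vector to lose. CM272 helps this kind of reprogramming, and I can include it as requested.

I will treat after nucleofection, starting at 200 nM for 48 hours. Dose needs the most care, because a little over 300 nM can cut fibroblast growth by about half. A short titration in this donor's cells should identify a concentration that lowers H3K9me2 relative to total H3 while preserving proliferation.

A roughly threefold gain would give twelve colonies per well, so six treated wells leave a comfortable margin. I will run three vehicle wells from the same nucleofection. Around day 30, I will divide colonies by cells seeded in each arm. The picking date stays where it is, since the drug does not bring colonies forward.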